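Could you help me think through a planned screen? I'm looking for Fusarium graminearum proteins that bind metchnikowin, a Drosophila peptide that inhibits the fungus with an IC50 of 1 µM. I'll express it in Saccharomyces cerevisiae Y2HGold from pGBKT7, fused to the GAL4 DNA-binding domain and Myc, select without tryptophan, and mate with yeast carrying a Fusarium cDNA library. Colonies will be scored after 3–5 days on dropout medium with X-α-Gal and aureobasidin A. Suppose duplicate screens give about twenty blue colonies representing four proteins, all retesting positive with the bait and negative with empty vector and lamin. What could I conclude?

Two-hybrid screening assumes that the host tolerates the bait, which is worth questioning when an antifungal peptide is expressed in another ascomycete. However, the 1 µM figure describes free peptide acting on Fusarium, whereas yours is attached to a much larger domain and directed to the yeast nucleus. Toxicity severe enough to defeat the screen would also prevent growth on retesting, and your positives grow. Milder toxicity might lose weak hits, but it would not readily create bait-specific ones.

The method was also built around soluble proteins that fold and meet in the nucleus. Metchnikowin suits that reasonably well, since it is short, proline-rich and needs no disulfides. Membrane proteins and cell wall components are less well served, so some real targets could be missed. Your limited set of hits argues against general bait autoactivation, and the empty-vector and lamin results argue against prey that activate alone or stick to anything.

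You could conclude that these four proteins interact reproducibly and specifically with the metchnikowin fusion in yeast, making them credible candidate partners. The list may be incomplete and does not yet show which, if any, mediates growth inhibition. I would next test binding with synthetic peptide and a scrambled control, then ask whether it affects each protein's function near 1 µM.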